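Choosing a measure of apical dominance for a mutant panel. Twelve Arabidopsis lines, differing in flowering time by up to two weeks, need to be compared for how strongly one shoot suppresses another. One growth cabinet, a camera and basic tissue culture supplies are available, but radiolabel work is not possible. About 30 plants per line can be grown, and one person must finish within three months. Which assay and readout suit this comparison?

I would use two-node stem explants, scored by relative growth index: the length of the longer branch divided by the summed length of both. A value of 0.5 means equal lengths and 1 means complete dominance. Followed over time, this measures suppression of one shoot by another directly, whereas branch counts on intact plants are confounded by flowering time and leaf number.

Grow the plants in 16 hour days at about 21 °C, in three randomised batches of ten per line, sown two weeks apart. Check that the cabinet holds the overlapping batches. Harvest each plant at the same stage, soon after bolting, when it has two adjacent cauline buds of similar size and under about 2 mm. Expect some rejects, and aim for 20 usable explants per line. Even the late lines should finish by about week twelve.

Cut a segment bearing both nodes and their leaves, remove the apex, and insert the base through the pierced lid of a microcentrifuge tube of sucrose-free ATS or half-strength MS. Keep the tubes under a clear propagator lid and top them up regularly. Photograph them beside a ruler daily until day 10 after cutting, or longer for lines with slow buds.

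Compare the day 10 index with batch as a block, and plot every explant, since means can hide a mixture of outcomes. Report summed branch length and which bud won as well. Two stalled buds also score 0.5, so set a minimum beforehand, such as 5 mm for the longer branch, and report failures separately. If lines differ in vigour, use the photographs to compare them at the same summed length.

In some lines the leader stops and the suppressed bud catches up, giving a low index despite strong competition. Before ranking lines, plot top against bottom bud length for each explant, joining successive days. Simultaneous growth follows the diagonal, while catch-up follows an axis and then turns towards the diagonal. If you see catch-up, report its frequency and add the index from before the leader stopped.

If the real interest is the response of a bud to auxin from the apex, one-node explants on split plates with and without 1 µM apical NAA are better, but save that sterile work for the most interesting lines. For lines with too little stem to cut, decapitate whole plants above two cauline nodes, with wild type treated alike.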